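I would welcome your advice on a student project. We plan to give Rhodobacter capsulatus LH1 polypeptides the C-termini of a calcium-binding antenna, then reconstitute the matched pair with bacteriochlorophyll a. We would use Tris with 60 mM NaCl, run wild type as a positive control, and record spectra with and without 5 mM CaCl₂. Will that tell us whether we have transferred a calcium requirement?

You could end up claiming a requirement where there is only a boost. A comparable Rhodobacter sphaeroides chimera assembles weakly without calcium near 0.02 M ionic strength but can show none near 0.06 M. Ionic strength itself is the leading suspect, with either overall marginal stability or tail-specific charge interactions possibly behind the sensitivity. Your pair may behave likewise, even if wild type assembles well. Avoid phosphate, which precipitates calcium. Run your construct's calcium comparison with and without the NaCl, and base your claim on the Tris-only samples, kept near 0.02 M.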